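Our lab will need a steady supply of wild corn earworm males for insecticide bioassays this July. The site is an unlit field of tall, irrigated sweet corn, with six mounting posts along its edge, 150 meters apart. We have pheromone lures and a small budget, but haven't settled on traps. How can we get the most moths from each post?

People often fret about neighboring traps competing, but your spacing is generous enough to make that a minor concern.

The open question is what a visitor will see once the odor has brought it near. Being nocturnal doesn't make an animal blind, and a scented object can be harder to locate when it's as dim as its backdrop. Your backdrop is a wall of dark leaves. The customary bare wire cone would show poorly against it, and you might blame thin catches on a weak flight.

Male earworms appear to use brightness along with pheromone, and wire cones catch more when covered in white cheesecloth. Wrap the cone and its removable collector individually, without blocking the entrance or funnel. Yellow cloth is a good substitute, but avoid green, gray and black. Suspend the lure in the middle of the entrance, at the conventional 1 to 1.5 meters, and change the cloth when it gets dingy.

You might gain less than half again, or several times as many. To learn which, begin with three posts wrapped and three bare, paired and swapped nightly with matching lures. Compare their shares of each night's catch, and confirm that the moths survive well enough for your assays.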